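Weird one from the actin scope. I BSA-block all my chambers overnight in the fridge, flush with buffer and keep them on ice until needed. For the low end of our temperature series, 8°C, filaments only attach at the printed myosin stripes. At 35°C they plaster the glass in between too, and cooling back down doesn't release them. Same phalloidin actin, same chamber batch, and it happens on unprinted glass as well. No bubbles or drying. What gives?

Most likely your BSA coat is adequate in the cold but leaves sticky gaps when warmed. Adsorbed BSA can rearrange or come off, and after the buffer flush there's none in solution to fill the gaps. Warmth also favors hydrophobic sticking. Once a filament is held at many points it rarely lets go, which explains why cooling doesn't help. Seeing it on unprinted glass rules out myosin spreading from the stripes.

I'd finish the block warm. Bring the chambers to 35 to 37°C for 20 to 30 minutes in a humid box with 5 to 10 mg/mL fresh, filtered BSA inside, then equilibrate to the assay temperature. Keep 0.5 to 1 mg/mL BSA in every later solution, including the actin and washes. Treat the whole series this way so that surface preparation doesn't vary with temperature. Myosin can lose activity when kept warm, so include DTT, check that the stripes still work, and shorten the warm step if they suffer.

You can test this in an afternoon with four unprinted chambers. Run one as usual at 35°C and one at 35°C with the new block. Warm the third in plain buffer, cool it, and only then add actin at 8°C, keeping the fourth at 8°C throughout for comparison. If the warmed and cooled chamber is sticky, heat has lastingly changed the coat. If it stays clean, the sticking needs actin and warmth together, and the actin may be binding the BSA itself. In that case, try another BSA lot or about 1 mg/mL casein.

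Check your buffer's pH at both temperatures too. Tris drops roughly 0.7 units over that range and imidazole about 0.5, which can make actin stickier and would also confound your myosin data, so adjust the pH at each working temperature.

If neither protein block holds, backfill around the stripes with about 0.1 mg/mL PLL-PEG. Use a fresh chamber for each temperature, as the plastered ones are unlikely to recover.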